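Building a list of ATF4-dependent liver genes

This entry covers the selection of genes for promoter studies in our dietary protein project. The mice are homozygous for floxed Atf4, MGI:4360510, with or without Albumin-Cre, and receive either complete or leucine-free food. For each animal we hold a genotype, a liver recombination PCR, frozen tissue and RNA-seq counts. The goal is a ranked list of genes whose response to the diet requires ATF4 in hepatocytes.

Most people would begin by fitting a genotype-by-diet interaction to the counts. Here that could miss nearly every real target. This allele reportedly behaves as a null before Cre is introduced, because the loxP cassette breaks the exon 1 splice donor. ATF4 targets would then fail to respond in either group. Direct protein evidence covers only sensory ganglia in one colony, so presume that liver is affected and test it as follows.

1. Ask the source for comparisons of Cre-negative homozygotes with wild types, and read later users' methods. Defects are easily overlooked there. For any new import, obtain DNA and tissue first.
2. Sequence all insertion junctions against the reference gene, including those beside noncoding exons. Correct PCR bands and removal of a selection cassette do not establish that splicing works.
3. Breed Cre-free heterozygotes together to obtain the missing wild-type controls. Compare homozygote frequency at weaning with 25%, and record survival, weight and eye size, since germline knockouts fall short on these.
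4. Put wild-type and homozygous littermates on the inducing diet and blot liver for ATF4. This is the decisive step, and it needs induction because resting protein is scarce. Using background-subtracted, loading-normalized values, divide the homozygote mean by the wild-type mean. Judge any deficit against the scatter among wild types.
5. Confirm the stimulus through GCN2 phosphorylation, which lies upstream of ATF4. Measure Asns and Trib3 to assess function, and examine splicing by RT-PCR. Troubleshoot if induced wild types show no band, because the ratio is then meaningless.
6. Rank genes as planned only if the ratio is about one, the mice are normal and Cre removes the protein. An intermediate value marks a hypomorph, which requires wild types in every comparison. A value near zero calls for another validated allele or hepatocyte-targeted knockdown. Comparing the existing line with wild-type littermates remains useful, but label that list as reflecting whole-body loss.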